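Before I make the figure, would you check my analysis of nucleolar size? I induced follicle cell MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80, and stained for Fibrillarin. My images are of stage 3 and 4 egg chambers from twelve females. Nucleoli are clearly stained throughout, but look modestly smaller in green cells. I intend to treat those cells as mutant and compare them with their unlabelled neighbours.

Compare green cells with their neighbours within each chamber, just as you propose. With this driver, the concern about non-mutant cells turning green and weakening a phenotype begins at stage 6, probably because Gal4 then overpowers Gal80. Your chambers are all younger, so you need no second marker. Nor are you identifying clones by lost signal, which dissection damage can mimic.

Outline nucleoli with the GFP channel hidden, calculate each chamber's ratio of mutant to neighbour area, and average within females. Plot those twelve values with their mean and confidence interval.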